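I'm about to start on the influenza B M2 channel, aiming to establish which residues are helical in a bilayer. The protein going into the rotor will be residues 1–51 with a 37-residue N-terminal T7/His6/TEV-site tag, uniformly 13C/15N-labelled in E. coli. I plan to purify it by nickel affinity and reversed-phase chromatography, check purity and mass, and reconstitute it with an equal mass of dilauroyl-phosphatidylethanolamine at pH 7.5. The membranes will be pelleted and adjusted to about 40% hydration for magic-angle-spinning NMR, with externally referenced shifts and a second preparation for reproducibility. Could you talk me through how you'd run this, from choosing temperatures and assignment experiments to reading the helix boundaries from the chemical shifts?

I'm starting with what is in the rotor: 88 labelled residues, 37 of them tag. Could the tag distort the helix? It would have to compete with lipid for a hydrophobic segment and disrupt buried backbone hydrogen bonds. A largely polar, flexible tag is much more likely to stay in the water, so I'd expect at most a local effect near the junction.

Could its signals crowd the spectra? If frozen, they could, particularly His6 against His19 and His27. With the water liquid, though, mobile residues cross-polarise poorly, so the embedded helix should dominate. Sequential assignment should identify any tag peaks that remain.

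DLPE melts near 303 K, so I'd begin around 280–290 K, where ordered lipid restrains the channel while the tag can still move. I'd calibrate for spinning and radiofrequency heating, then compare cross-polarisation and INEPT spectra at a few temperatures, choosing the best combination of sensitivity and linewidth.

Next I'd record a short-mixing carbon-carbon spectrum, around 20–50 ms, for residue types, and an NCA fingerprint. Three-dimensional NCACX, NCOCX and CONCA spectra would provide the backbone walk, with longer carbon mixing to support neighbouring-residue links. I'd anchor on distinctive serine, alanine, glycine and threonine signals to get through the overlapping leucines and isoleucines, always assigning against the full tagged sequence. INEPT-based correlations would cover the mobile parts.

Finally, I'd put the carbon shifts on the DSS scale and subtract random-coil values. Helix should show consecutive Cα shifts roughly 2–4 ppm higher, raised carbonyl shifts and slightly lowered Cβ shifts, with TALOS-N angles near −60° and −45°. I'd place boundaries where that pattern ends, to within a residue or two, treating missing peaks as unassigned. I'd go ahead with this construct, expecting one transmembrane helix of roughly 20–25 residues encompassing His19 and Trp23.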